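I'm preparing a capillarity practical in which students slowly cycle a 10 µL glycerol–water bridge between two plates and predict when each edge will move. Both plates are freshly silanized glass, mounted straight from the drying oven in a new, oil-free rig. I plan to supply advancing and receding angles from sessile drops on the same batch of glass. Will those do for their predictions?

Yes, they will. Dry angles fail when one plate is oil-infused, because oil travels along the bridge and the silanized glass then shows a wider angle range with no plateaus. Your plates and rig hold no oil, so there is nothing to cross. Measure the sessile angles on several spots with the same glycerol–water mixture. Have students keep each contact radius fixed while the angle lies between those limits, then let the edge advance or recede once it reaches the corresponding limit. Hand out the dry values as planned.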